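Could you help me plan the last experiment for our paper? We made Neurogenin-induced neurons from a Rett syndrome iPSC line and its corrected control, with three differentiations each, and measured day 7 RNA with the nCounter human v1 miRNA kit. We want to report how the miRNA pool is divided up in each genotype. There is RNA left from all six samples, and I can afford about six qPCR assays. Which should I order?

Most people would order assays for the largest counts or genotype differences, which leaves anything the panel missed untested. Order miR-124 first. It can dominate induced neurons yet read as background on v1, inflating every other share, possibly by different amounts in your two genotypes.

1. Check the raw counts for other expected neuronal miRNAs that are missing.
2. Spend the remaining assays on 5S rRNA, two anchors that both platforms can measure well in all samples, and two further miRNAs, giving priority to expected absentees.
3. Normalize counts to the positive controls. Assay the same RNA and confirm that detected miRNAs give matching fold changes by ΔΔCq.
4. If miR-124 was missed, compute anchor counts × 2^(anchor Cq − miR-124 Cq) for each anchor in each sample.
5. Substitute the mean, flagged as qPCR-derived, and recalculate all totals, shares and ranks. Report the anchors' spread and check the ranking under each.

Call the percentages approximate unless you calibrate with synthetic standards. Support for this kit problem is slim, and running synthetic miR-124 on the panel would test it directly.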